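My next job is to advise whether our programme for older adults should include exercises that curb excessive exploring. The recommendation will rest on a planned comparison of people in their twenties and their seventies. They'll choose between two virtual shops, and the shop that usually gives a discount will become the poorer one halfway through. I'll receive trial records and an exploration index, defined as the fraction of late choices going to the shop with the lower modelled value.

These numbers arise as people practise choosing one shop, the discounts move, and the modelled values cross. From then on, every return counts as exploring. Habit produces lasting rises of this kind in a basal ganglia model, though that isn't established for people. I could end up discouraging exploration in someone who needs help switching.

I'll examine the age gap both before and after reversal, then test our analysis on simulated habitual, noisy and slowly relearning shoppers. Unless it separates them, I'll report a "lower-value choice rate" with the rival explanations and won't recommend the exercises on that basis.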